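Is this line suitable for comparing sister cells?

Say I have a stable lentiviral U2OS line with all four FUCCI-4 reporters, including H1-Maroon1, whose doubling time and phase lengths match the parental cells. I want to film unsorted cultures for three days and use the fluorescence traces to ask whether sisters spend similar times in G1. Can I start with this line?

Those traces come from Cdt1, SLBP and Geminin reporters rising and falling through the cycle, while H1-Maroon1 labels chromatin throughout. The histone marker may slow proliferation in stably transduced U2OS, which is why you would delete it when building a new line for timing work. Your line already matches its parent in both growth and phase lengths, so there is no slowdown for a rebuild to fix. Keep all four reporters, use the histone channel to follow each pair of sisters out of mitosis, and start filming.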